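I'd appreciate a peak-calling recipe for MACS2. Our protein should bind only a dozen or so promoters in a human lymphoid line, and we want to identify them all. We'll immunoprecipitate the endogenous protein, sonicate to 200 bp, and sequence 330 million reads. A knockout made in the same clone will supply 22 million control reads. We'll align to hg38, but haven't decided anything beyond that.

Copy-number differences often trouble cell-line work, but deriving the knockout from the same clone should largely match those. The recipe depends more on your having far more data for the test than for the background. Automatic normalisation can hide such an imbalance without removing its effects, since a rescaled dataset need not act like a smaller sample.

In your case the imbalance is fifteenfold, and the likely error is omission. MACS2 given the entire ChIP can call roughly half the peaks that it calls in random subsets near control depth, so bound promoters would be listed as unbound. The cause remains open and the evidence is limited, so include a full-library run to gauge the loss.

Start with `samtools view -b -s 1.1` on the ChIP alignment before removing duplicates, and repeat with 2.1 through 5.1. That gives five subsets of about 33 million reads. Call each against the knockout at q = 0.05. For completeness, make a second set of calls at p = 0.001 with `--scale-to large`, which will give hundreds of candidates or more, mostly noise. Run irreproducible discovery rate analysis on each pair, retain those consistently passing 0.01, and compare them with the first calls. Confirm the agreed promoters by ChIP-qPCR against the knockout.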